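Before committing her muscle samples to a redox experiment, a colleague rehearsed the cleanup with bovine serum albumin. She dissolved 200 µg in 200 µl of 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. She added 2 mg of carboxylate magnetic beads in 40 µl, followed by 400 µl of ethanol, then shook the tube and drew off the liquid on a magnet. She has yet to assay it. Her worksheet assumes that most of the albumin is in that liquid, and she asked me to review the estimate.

The estimate should be reversed, because under 10% of the albumin is likely to be unbound. Her assumption is understandable, since native albumin tolerates considerable ethanol and SDS gives it the same charge as the beads. But her albumin is denatured, and neither fact predicts capture well in this procedure, known as SP3. The likely explanation, still unproven, is that about 63% ethanol loosens the detergent and aggregates protein onto the beads while the MES screens repulsion.

She should assay the liquid against albumin standards containing matching amounts of buffer, detergent and ethanol. The fraction lost equals concentration times volume, divided by input mass. With about 640 µl and a 200 µg input, a 10% loss is only about 0.03 µg/µl, so uncorrected background could easily mislead her. A gel with known albumin loads is a good alternative.

Her muscle lysates can then go onto the beads at pH 6.0, including those with 100 mM N-ethylmaleimide, once their DNA is sheared. She needs no neutralization step.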